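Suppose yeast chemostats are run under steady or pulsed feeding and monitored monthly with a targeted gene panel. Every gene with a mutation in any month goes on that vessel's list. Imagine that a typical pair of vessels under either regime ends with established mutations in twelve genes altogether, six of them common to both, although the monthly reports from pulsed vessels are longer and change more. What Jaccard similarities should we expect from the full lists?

Each list combines genes carrying a mutation detected repeatedly with genes whose mutations each appear in just one month. For a pair of vessels, let the repeatedly detected mutations give an intersection of s genes and a union of u. Then

J(persistent) = s/u.

Now add t further genes, each hit transiently in only one vessel. All enter the union and none enters the intersection, so

J(pooled) = s/(u + t) = J(persistent) × u/(u + t).

Here both regimes start at 6/12 = 0.50. If t were 3 under steady feeding and 18 under pulsing, pooling would give 0.40 and 0.20. Expect the pulsed vessels to score lower if their extra entries are unshared transients, despite identical lasting overlap. Transients that recur across vessels can add to the intersection, so count those too.

The arithmetic holds for any instrument. Sensitivity to transients is known in Bacillus velezensis pellicles, and its size in these chemostats must be measured. Calculate the gap in mean J from all mutations and again from those seen at least twice, testing each by permuting whole vessels between regimes. Report both, and base any claim about lasting parallelism on the second.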